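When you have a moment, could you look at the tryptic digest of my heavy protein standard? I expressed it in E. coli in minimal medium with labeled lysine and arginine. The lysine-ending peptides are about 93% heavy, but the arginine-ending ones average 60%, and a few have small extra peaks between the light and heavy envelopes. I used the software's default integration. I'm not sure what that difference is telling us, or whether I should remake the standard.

The difference most likely means that the labeled arginine ran low and the cells made their own. The 93% lysine labeling shows that protein made before label addition is a minor contributor. E. coli also breaks arginine down and uses it for polyamines, so it can disappear sooner than you'd expect. Check how much you added: in non-auxotrophs, incorporation can fall steeply below roughly 80 mg/L, even when the dose covers the cells' calculated needs. That threshold may not hold for your strain and conditions, so pilot any new dose. I'd remake the standard for absolute quantification with arginine peptides, because their 40% light fraction is indistinguishable from your analyte.

First, spend half an hour on the raw spectra of five or six strong peptides without missed cleavages. Default integration can miss part of an envelope or include an interfering ion, so check the label definition (+10 for 13C6/15N4 arginine, +6 for 13C6) and sum each envelope manually. I'd expect the gap to survive, but the exact figure may move.

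The intermediate peaks probably reflect label recycled into newly made arginine. Extra intensity one or two daltons above the light peak suggests recycled 15N, while a small peak one dalton below the heavy one usually reflects the reagent's isotopic purity. True label peaks coelute with the peptide, and MS/MS will locate the extra mass. If they don't coelute, treat them as interference.

For the remake, try 25 mL cultures with 200 and 400 mg/L labeled arginine, keeping lysine as it was. Add label from the start, keep ammonium plentiful to discourage arginine breakdown, and harvest about three hours after induction. Digest a gel band from each before scaling up. If you need better than about 95% or the pilots fall short, use a lysA argA double auxotroph compatible with your promoter, or cell-free expression.

You may be able to keep this batch if you have two or three good lysine-ending peptides with no internal arginine. Run the standard alone to measure each peptide's light-to-heavy ratio, subtract that contribution from your samples, and correct the spiked amount for its heavy fraction. Keep the spike near the analyte level so the correction stays small.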